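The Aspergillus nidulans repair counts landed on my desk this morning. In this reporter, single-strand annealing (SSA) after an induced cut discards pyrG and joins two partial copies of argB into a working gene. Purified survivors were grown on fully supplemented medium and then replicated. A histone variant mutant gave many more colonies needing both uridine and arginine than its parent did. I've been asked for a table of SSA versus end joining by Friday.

A replica records growth, and a colony can fail to grow despite carrying the SSA product. That caution rests on thin yeast evidence, so I'll check it here. I'll sequence the junction in 20 double auxotrophs per strain, taken from supplemented plates. My SSA total will be the Arg+ colonies that lost pyrG, plus the double auxotrophs multiplied by the fraction showing rebuilt argB. The end-joining column requires observed junctions, and failed PCRs stay unassigned. I'll also track cutting and rebuilt argB by qPCR over time, because the mutant might use the same pathway more slowly.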